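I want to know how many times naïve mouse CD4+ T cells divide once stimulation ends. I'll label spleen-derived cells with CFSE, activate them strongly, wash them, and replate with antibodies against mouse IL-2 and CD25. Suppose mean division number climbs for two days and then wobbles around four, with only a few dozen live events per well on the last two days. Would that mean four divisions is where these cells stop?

I couldn't conclude that from so few events. A few dozen cells spread over several peaks can't reliably separate a plateau from a slow rise, and my blockade may be part of the reason there are so few.

In strongly activated human naïve T cells, blocking IL-2 after stimulus withdrawal costs survival. Adding 31.6 U/mL IL-2 alongside MQ1-17H12 and basiliximab keeps more of them alive without detectably extending division. With mouse cells and different antibodies, I need to check both the loss and the rescue.

So I'll set up blockers alone, blockers plus a few IL-2 doses around 31.6 U/mL, and plain medium. Each day for four days, I'll use counting beads to get the live count in each generation i and divide it by 2^i. That gives C_i, the number of starting cells represented there. ΣC_i tracks survival, and Σ(i × C_i)/ΣC_i gives mean division number.

I want a dose that raises late ΣC_i while the mean matches blockers alone wherever both are measurable. If division rises, I'll try less IL-2 first. I'll run that pilot before assigning a division limit.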